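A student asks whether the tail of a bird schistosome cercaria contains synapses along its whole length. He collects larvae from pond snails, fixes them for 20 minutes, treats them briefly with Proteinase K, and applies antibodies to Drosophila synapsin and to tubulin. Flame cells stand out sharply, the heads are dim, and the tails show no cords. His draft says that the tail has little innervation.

What would the draft get wrong? It treats missing signal as missing nerves. Proteinase K impairs synapsin staining, probably by cutting the epitope, so the preparation could explain the blank tails.

Why are the flame cells an inadequate control? Their tubulin labeling survives brief digestion that often abolishes labeling in nerves.

What should he do before concluding anything? He should fix new larvae in 4% formaldehyde for 2 hours and replace the enzyme with 20 minutes of 1% SDS in PBS. A clearly labeled head neuropil should confirm that the antibody works in his species before he interprets the tail.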